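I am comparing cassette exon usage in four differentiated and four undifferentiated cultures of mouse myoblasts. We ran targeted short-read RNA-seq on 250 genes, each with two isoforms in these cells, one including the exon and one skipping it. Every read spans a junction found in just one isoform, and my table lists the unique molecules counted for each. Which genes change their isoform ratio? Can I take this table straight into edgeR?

Each of your reads identifies exactly one isoform, so your table holds direct counts, and you can use it as it is.

Extra preparation matters when software has to apportion reads that fit several transcripts. That uncertainty inflates variance, and dividing by an overdispersion estimated from resamples then helps edgeR, limma and DEXSeq. It does little for DRIMSeq and harms the rankings of satuRn, which should get raw estimates. Nothing was apportioned in your experiment, so there is no such inflation to remove.

Proceed normally in edgeR 4.6 or above. Put the counts and gene identifiers in a DGEList, apply `filterByExpr` and `normLibSizes`, and fit the two groups with `glmQLFit`. Run `diffSplice` on the differentiation coefficient, grouping by gene, and read the results with `topSplice`. I would choose this over satuRn, which tends to find little with four cultures per group.

Method comparisons differ from lab to lab, so make the routine checks. Look for a smooth dispersion trend and an F-test P-value histogram that is level beyond its peak near zero.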